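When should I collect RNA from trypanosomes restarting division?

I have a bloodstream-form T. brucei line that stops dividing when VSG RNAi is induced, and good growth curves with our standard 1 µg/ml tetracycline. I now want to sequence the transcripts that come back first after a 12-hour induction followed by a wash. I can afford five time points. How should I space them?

Switch to the lowest fully arresting dose of doxycycline before choosing times. Titrate above and below 300 pg/ml in tetracycline-free serum, keeping the lowest concentration that matches your standard arrest in every repeat. So little doxycycline washes out well enough for recovery, whereas carryover from 1 µg/ml tetracycline could make your series track lingering knockdown. Tetracycline can arrest at about 2 ng/ml but reportedly varies more. These doses rest on one line, so check yours. Then follow growth and VSG mRNA for at least three days after washing, and place your samples around the rebound.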